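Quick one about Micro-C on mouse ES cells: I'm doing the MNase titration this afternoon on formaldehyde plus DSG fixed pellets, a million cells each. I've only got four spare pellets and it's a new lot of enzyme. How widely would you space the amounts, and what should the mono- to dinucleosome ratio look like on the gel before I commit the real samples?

I'd use twofold steps, at 0.5, 1, 2 and 4 times the amount that worked with your old lot, and aim for about 80 to 90% mononucleosomes and 10 to 20% dinucleosomes. Without a previous value, try 5, 10, 20 and 40 Worthington units per million cells in 100 µL. Check the unit definition, because NEB gel units are roughly tenfold smaller.

Digest at 37 °C with shaking for your protocol's usual time, typically 10 or 20 minutes. Make serial enzyme dilutions so every tube gets the same volume, and stagger the starts. Stop with EGTA to 4 mM and heat at 65 °C for 10 minutes. Reverse the crosslinks with proteinase K and SDS for at least two hours at 65 °C, treat with RNase and purify, since residual crosslinks and RNA obscure the ladder.

On a 1.5 to 2% agarose gel, you want a strong band near 150 bp, a faint but clear one around 300 to 350 bp, and barely any trinucleosome. A longer ladder means underdigestion. No dinucleosome, with the monomer smearing below about 140 bp, means overdigestion and ends that will ligate poorly. Judge this on an unsaturated image, or a TapeStation if you have one.

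If the target falls between two lanes, use an intermediate amount, leaning toward the lighter digest. If all four miss, test a portion of a real sample before committing the rest. If you have no idea how active this lot is, you could instead run three pellets at threefold spacing and save the fourth to confirm your choice.

Keep the cell number, volume and timing identical for the real samples, ideally using the same fixation batch, and freeze the enzyme in single-use aliquots. Save about 10% of each real digest too. It gives you the comparison for ligation, when much of the monomer should shift to dinucleosome size.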